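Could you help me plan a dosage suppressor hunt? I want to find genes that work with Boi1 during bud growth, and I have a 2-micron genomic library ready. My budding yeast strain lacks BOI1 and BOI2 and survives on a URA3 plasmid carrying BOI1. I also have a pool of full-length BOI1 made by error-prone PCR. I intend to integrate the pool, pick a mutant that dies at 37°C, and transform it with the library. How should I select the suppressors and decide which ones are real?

Isolate your mutant on a centromeric plasmid, and use 35°C for both the mutant screen and the initial suppressor plan. Some full-length boi1 mutants fail at 35°C yet grow well at 37°C. Your screen would discard them, and a library plated on one at 37°C would give growth regardless of the insert. Heat may raise PI(4,5)P2 enough to support a weakened pleckstrin homology (PH) domain, although that explanation is unproven.

1. Clone the pool into a centromeric vector, transform, and remove the URA3 plasmid on 5-FOA at 26°C. Integration has been unproductive for BOI1, perhaps because it gives slightly less expression.
2. Measure your shelf temperatures. Replica plate at 26°C, 35°C and 37°C, adding 33°C if you can, and score after two days.
3. Keep every colony that grows at 26°C and fails on any warmer plate, even if it recovers at 37°C. Plan on ten thousand colonies or more, because hits are rare.
4. Spot serial dilutions beside the parent at all these temperatures, and choose each allele's restrictive temperature from that profile.
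5. Confirm rescue by wild-type BOI1, sequence the allele, and rebuild it on the same kind of plasmid. If the same PH residues keep appearing, randomizing those codons may add variety.
6. Repeat the profile after any change of construct, since a substitution can behave differently in the isolated domain.
7. Transform the library, using a marker distinct from the allele's plasmid, and select at the verified temperature. Put empty-vector plates on the same shelf. High-copy CDC42 or CDC24 is a candidate positive control, whereas MSS4 and RHO3 rescue only partly and depend on the allele.
8. Recover each candidate plasmid, retransform the mutant, and require better growth than the empty vector gives.

If the empty-vector cells grow, check the incubator before picking anything. A drift of two degrees upward can look like suppression.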